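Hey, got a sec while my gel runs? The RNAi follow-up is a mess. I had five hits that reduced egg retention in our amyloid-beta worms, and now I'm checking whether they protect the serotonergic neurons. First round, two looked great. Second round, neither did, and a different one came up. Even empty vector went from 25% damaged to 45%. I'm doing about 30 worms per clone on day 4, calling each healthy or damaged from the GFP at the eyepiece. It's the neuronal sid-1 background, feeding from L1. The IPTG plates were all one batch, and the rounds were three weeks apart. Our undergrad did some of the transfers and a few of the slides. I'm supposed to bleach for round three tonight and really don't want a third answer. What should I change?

My best bet is sampling noise plus a drifting definition of "damaged". With 30 worms, each percentage carries a 95% interval of roughly 17 points either way, so even 25% versus 45% could be chance. Bleach tonight, but make this round bigger and blind. In order of likelihood, I'd tackle these:

1. You have too few worms. Detecting a drop from 40% to 20% takes about 80 to 100 per clone, so plate 150 across three plates, with two separately coded empty vector sets. If that's too much, test fewer clones at once.
2. The scoring may be shifting. Write down what counts as a bleb, break or missing soma, take z-stacks at fixed settings, and have the undergrad code the files. Confirm missing somas by DIC, since dim GFP can mimic loss.
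3. Handling may differ. Squashing, drying and long spells in azide can bead neurites, so have one person mount everything and image within 15 minutes. Match temperatures, count age from L4, and log bagged worms, since losing them can remove your worst cases. If many bag, sterilize all imaging groups with FUdR from mid-to-late L4.
4. The RNAi may have faded as the IPTG plates aged, though that wouldn't readily explain the control shift. Pour fresh ones with 1 mM IPTG and carbenicillin, start fresh cultures, and include GFP RNAi to check neuronal knockdown. If they won't be ready for the L1s, delay the bleach a couple of days.

The quickest check is for you and the undergrad to each mount spare adults from one plate, then both score the same coded images. Disagreement on identical images means scoring, while a consistent difference between slides points to mounting.

Treat round three as the first of three replicates under the new protocol, comparing each clone with its same-day control and picking no winners until the end. If nothing holds up despite good GFP knockdown, sequence the clones and check brood sizes. A hit can reduce retention simply by making fewer eggs, without protecting any neurons. You could also score the stacks separately for extra turns or hooks in the HSN axon between soma and vulva. These can track dysfunction in APOE4 worms but are unproven for amyloid-beta, so check them against retention in unsterilized siblings.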